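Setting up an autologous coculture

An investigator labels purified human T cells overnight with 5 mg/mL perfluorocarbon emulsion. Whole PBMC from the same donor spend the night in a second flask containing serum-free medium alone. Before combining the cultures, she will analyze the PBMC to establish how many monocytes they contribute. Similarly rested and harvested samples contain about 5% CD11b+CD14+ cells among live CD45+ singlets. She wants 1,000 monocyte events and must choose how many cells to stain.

Monocyte counts need a special allowance when the PBMC themselves have been incubated overnight with perfluorocarbon emulsion. Their measured frequency can then fall roughly tenfold despite normal viability. Here, only the T cells received emulsion, and the PBMC are sampled before mixing. The usual calculation is therefore appropriate, and the baseline already reflects ordinary losses during culture and harvest.

Divide the target by the expected fraction: 1,000 / 0.05 = 20,000 live events. Next, divide by viability and by the fraction retained through staining and gating. Assuming 90% and 60%, respectively, gives about 37,000 cells. Staining 100,000 provides a reasonable margin for routine variation.

Gate on live CD45+ singlets and acquire until 1,000 CD11b+CD14+ events have accumulated, which gives a relative counting error of about 3%. Multiply the measured fraction by the number of live PBMC added to each well. If the fraction is 5%, for example, 200,000 live PBMC supply 10,000 monocytes at the start of the coculture.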